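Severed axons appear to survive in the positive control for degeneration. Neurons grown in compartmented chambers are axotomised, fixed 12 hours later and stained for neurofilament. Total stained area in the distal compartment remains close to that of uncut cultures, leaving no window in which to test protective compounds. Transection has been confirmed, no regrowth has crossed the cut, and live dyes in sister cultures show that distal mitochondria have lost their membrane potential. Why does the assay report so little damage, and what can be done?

Most likely the axons have degenerated, but their fragments remain attached and still stain for neurofilament, so total area barely changes. Score continuity instead.

1. Inspect your existing images for broken axons. Use Analyze Particles in Fiji to calculate fragmented area divided by total axon area, starting with circularity 0.2 to 1 and a fixed threshold. Sparse fields work best because bundles hide breaks.
2. If the axons look continuous, fixation may be too early, since mitochondria depolarise before fragmentation. Follow the same fields by phase contrast at 0, 6, 12, 24 and 48 hours, then choose the earliest time with nearly complete breakdown.
3. If neurofilament still separates the groups poorly, stain for beta III tubulin, washing gently to retain debris.

Sarm1 deletion or cytoplasmic NMNAT1 expression provides a protected control to confirm your window.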